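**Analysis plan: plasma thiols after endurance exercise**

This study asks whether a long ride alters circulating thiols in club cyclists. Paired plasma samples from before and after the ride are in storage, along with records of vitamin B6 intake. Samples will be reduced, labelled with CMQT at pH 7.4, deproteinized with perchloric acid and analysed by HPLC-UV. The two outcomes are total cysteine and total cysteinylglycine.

Extracts will be centrifuged and injected as soon as they are ready. A five-hour wait at room temperature would be necessary if we were quantifying HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate, because surplus CMQT labels that compound slowly after acid is added. Both of our outcomes are total aminothiols, which finish reacting within minutes at pH 7.4. The HPPTCA derivative elutes ahead of them, and the cysteine peak changes very little as it develops.

Each 50 µL aliquot will receive 50 µL of 0.2 M phosphate and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. After 15 minutes we will add 10 µL of 0.1 M CMQT, followed five minutes later by 10 µL of 3 M perchloric acid. Cleared supernatants will be separated on C18 and monitored at 355 nm.

Concentrations will come from peak heights, using spiked pooled plasma corrected for its endogenous content. Each rider's pair will share a batch. For both outcomes, we will report the mean within-rider change with its 95% confidence interval.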